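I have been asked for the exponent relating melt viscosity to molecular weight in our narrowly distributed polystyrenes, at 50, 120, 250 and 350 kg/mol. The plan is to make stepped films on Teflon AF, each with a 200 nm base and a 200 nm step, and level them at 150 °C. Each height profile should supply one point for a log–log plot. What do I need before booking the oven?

An error common to every viscosity would leave my slope alone, but this substrate introduces one that changes with chain length. Polystyrene slips on Teflon AF even in slow levelling, and the slip length grows before plateauing near 350 nm above about 100 kg/mol.

I can estimate it from 1/b = 1/b_ideal + 1/b*, with b_ideal = aN[1 + (N/Ne)²] and b* = aNe/n. N is molecular weight divided by 104 g/mol, and I must keep a = 0.3 nm, Ne = 517 and n = 0.45 together. That gives about 150 nm for my shortest chains and 340 nm for my longest. I won't use dewetting values, which are about a hundred times larger at the long end.

The shallow-step approximation gives a speed-up F = 1 + 3b/h₀. My h₀, the base plus half the step, is 300 nm, so F runs from about 2.5 to 4.4. No-slip fits should therefore depress every viscosity, the long-chain ones most, and give too small an exponent. A good-looking fit would not protect me, because one profile cannot reliably distinguish slip from lower viscosity.

So each polymer needs an identical film on uncoated silicon, annealed beside it. For the coated samples, I'll first try the no-slip time divided by F, making sure the silicon step broadens enough to fit. I'll fit silicon with b = 0 to get v, the surface tension divided by viscosity. With v and the measured thicknesses fixed, I'll fit only b to the coated sample using

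∂h/∂t = −(v/3) ∂/∂x[(h³ + 3bh²) ∂³h/∂x³].

This assumes b is much smaller than h, but allowing intermediate slip raises b by only about 30% at worst. I'll also check that late profiles collapse against x/t^(1/4).

I'm booking space for four pairs. The exponent will come from the silicon viscosities, with the slip lengths reported separately.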